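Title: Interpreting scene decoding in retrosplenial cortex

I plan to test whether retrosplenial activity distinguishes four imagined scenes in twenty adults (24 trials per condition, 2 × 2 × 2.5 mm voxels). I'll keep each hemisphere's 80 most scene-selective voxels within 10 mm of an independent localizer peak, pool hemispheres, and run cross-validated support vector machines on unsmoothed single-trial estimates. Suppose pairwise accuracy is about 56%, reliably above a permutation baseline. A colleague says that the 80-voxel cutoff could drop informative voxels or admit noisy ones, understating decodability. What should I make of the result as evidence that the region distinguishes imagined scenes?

Let's start with what the cutoff keeps. Each voxel is 10 cubic millimetres, so a 10 mm sphere holds roughly 420, and we take about the most scene-selective fifth. Pooling hemispheres gives us 160 features. Your colleague is right that preferring scenes in general isn't the same as distinguishing these four, so we might omit useful voxels and include some unhelpful ones.

Now we ask which way that pushes the result. Losing signal or adding noise generally moves accuracy towards 50%. To create false decoding, selection would have to exploit the labels of the trials being tested, and our voxels come from an independent localizer. The permutation baseline also uses those same voxels. So the cutoff could explain a missed effect, but it cannot explain away a reliable positive one.

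How much might we be missing? Neighbouring voxels carry partly redundant signals, and linear support vector machines tolerate some noisy features, so we would expect a moderately different cutoff to shift accuracy by perhaps a few points, as a rough estimate. That could matter for ranking regions or building a practical decoder, but a higher score would only reinforce the conclusion here.

We can therefore take 56% as evidence that activity in this retrosplenial region distinguishes the four imagined-scene conditions, on average across pairs. It is a modest effect, of a plausible size for single-trial imagery. We should keep the planned cutoff and report the accuracy as what this method achieved, without treating it as the region's maximum.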